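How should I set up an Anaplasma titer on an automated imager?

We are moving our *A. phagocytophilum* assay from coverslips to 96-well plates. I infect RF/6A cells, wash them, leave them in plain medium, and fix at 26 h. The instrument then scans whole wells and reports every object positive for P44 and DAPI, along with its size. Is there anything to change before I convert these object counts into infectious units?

One vacuole equals one infectious unit only while none has emptied. In RF/6A cells, emptying begins near 18 h, so your images miss primary vacuoles and include newly seeded ones. Expect about a quarter of the proper count. Size filters cannot recover vanished objects, and multiplying by four is unreliable.

Dispense chloramphenicol into every well at 16 h, to 105 µM final, and keep it there through your 26 h endpoint. It blocks release by halting bacterial translation. Timing could differ in your strain, so test hourly supernatants on fresh cells and dose two hours before they become infectious.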